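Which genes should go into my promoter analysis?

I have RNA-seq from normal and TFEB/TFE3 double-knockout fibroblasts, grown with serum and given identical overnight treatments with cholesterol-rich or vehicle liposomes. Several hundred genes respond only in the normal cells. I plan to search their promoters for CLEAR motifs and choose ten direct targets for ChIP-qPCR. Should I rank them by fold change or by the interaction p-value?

Best answer: Before ranking anything, find out whether the knockouts gained cholesterol. They can internalize less even in serum. If little arrived, nearly every cholesterol-responsive gene would look dependent on TFEB/TFE3, and either ranking could send you after the wrong promoters. The literature is mixed on this uptake defect, so measure it in your own cultures.

Treat both lines across several doses and times, sampling early and going higher in the knockout. Assay total cholesterol in washed cells, divide by protein, and subtract each line's vehicle value. Check that a labeled version reaches lysosomes.

If those gains agree under your sequencing conditions, use your current data. Otherwise, collect RNA at doses that produce matching gains, keeping duration fixed and checking vehicle toxicity. For each gene, fit expression = genotype + load + genotype × load over the shared range. Prioritize genes whose induction is still weaker in knockouts, then search for motifs and perform ChIP.

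If no doses give matching gains, this list cannot distinguish regulation from delivery. Consider loading cells first and depleting the factors acutely afterward.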